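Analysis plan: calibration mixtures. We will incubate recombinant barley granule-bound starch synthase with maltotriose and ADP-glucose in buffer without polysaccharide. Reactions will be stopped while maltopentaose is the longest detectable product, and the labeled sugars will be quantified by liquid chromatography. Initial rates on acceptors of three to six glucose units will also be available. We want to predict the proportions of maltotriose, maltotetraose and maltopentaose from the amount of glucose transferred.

We will use the ordinary distributive model, in which the enzyme releases its chain after each addition. For this enzyme in solution, that description runs into trouble once products pass six glucose units. Seven-unit chains accumulate, activity almost triples at eight units, and a shallow tail of longer products appears. Our reactions end at five units, within the range where products look distributive, and we need predictions only for that range.

For each length n, we will integrate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c is molar concentration and k is the measured initial rate relative to maltotriose. The calculation will start from maltotriose alone, which has a loss term but no formation term.

Glucose transferred will be calculated as the maltotetraose formed plus twice the maltopentaose formed. We will read the predicted composition at each level of transfer, tabulate the three proportions, and use that table to choose the stopping point for each calibration mixture.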